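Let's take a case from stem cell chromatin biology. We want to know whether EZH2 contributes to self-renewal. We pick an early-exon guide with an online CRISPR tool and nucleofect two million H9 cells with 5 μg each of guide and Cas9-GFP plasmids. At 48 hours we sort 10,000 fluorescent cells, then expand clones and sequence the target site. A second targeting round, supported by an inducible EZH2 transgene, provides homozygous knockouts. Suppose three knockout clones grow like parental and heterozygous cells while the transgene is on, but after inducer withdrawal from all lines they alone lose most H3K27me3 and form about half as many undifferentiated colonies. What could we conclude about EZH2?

My first question is whether something other than EZH2 loss could distinguish these clones. Two rounds of editing, sorting and clonal expansion leave room for off-target mutations or culture-acquired changes, and a shared guide could produce the same off-target hit repeatedly. But to explain this result, such a change would have to be silent while the transgene is on and appear upon withdrawal in all three knockouts. Their normal growth with EZH2 supplied is effectively a rescue within each clone, so I find that unlikely. Withdrawal itself is also a poor explanation, since parental and heterozygous cells undergo it without the defect.

Next I wonder whether the alleles are true nulls. An early-exon frameshift can leave a shortened protein through downstream initiation or exon skipping, and an inducible transgene can leak. Yet losing most H3K27me3 shows that the relevant activity has largely gone. The remainder could reflect EZH1 or incomplete dilution of the mark. Any residual EZH2 would tend to make me underestimate its contribution, so it wouldn't reverse the reading.

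I also consider what the colony count measures. Fewer undifferentiated colonies could reflect more differentiation, poorer survival after plating or slower proliferation. That limits what I can say about mechanism, but each would reduce the ability of a stem cell to produce undifferentiated progeny, which is the function being tested. Scoring total, mixed and differentiated colonies would help separate them.

I would conclude that EZH2 maintains most H3K27me3 and contributes to efficient self-renewal in H9 cells under these culture conditions, with one functional copy apparently sufficient in these assays. Its loss roughly halves undifferentiated colony formation. The surviving colonies mean I wouldn't call it absolutely required over this period, and showing that the defect arises specifically through lost methylation would take a comparison with a catalytically inactive rescue.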